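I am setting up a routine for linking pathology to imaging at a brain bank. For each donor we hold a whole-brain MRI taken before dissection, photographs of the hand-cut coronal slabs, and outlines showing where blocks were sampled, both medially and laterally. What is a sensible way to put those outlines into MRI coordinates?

Build the routine around a separate 3D mask and fit for each hemisphere. Handling alters the fissure's width and seems to shear the halves anteroposteriorly. Treating the entire face as one curved sheet misses the resulting offset, and your medial blocks are particularly vulnerable.

Downsample the grayscale photographs to voxel size and score matches by the distance between modality independent neighborhood descriptors. On each side, find a rigid pose, upgrade it to affine, and move roughly 32 control points in-plane with Gaussian radial basis interpolation. Then reoptimize those points along all three axes at once. Leave about 7 mm of through-plane freedom: a 3 mm cap can strand tissue at the wrong level, which sideways warping cannot repair.

Transfer your outlines through T = wT_left + (1 − w)T_right, where w declines smoothly from one to zero across the midline. That weighting is untested, so tune its width until the callosum matches and nothing folds. Review gray-white overlays and Jacobians, and measure independent landmark errors, since the case for blending rests on inspection.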